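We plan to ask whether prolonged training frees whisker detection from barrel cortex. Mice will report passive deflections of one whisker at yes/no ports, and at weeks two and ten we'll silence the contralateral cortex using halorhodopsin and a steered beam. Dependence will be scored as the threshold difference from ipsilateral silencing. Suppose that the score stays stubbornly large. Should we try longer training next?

Your score assumes that the perturbation takes away only what you aimed at. Shared components make that risky, because a second loss gets booked as the first. A mutation used to separate the gene regulator YAP from one partner also loosens its hold on another, making the first look necessary for responses that don't need it.

Your second loss may be the balance between hemispheres. Contralateral silencing can incline mice to say "no", and ipsilateral silencing to say "yes", probably through competing downstream circuits. Your subtraction adds those shifts together, so mice that hardly need the cortex for sensation could still score high after months of training.

Results are mixed across labs, so test this before extending the schedule. Run contralateral, ipsilateral and bilateral silencing against laser-off trials, including zero amplitude. Alternate the beam rapidly between sites, blanking it during travel, and put the second spot off the brain on unilateral trials to match the light per site. Check that opposing false-alarm shifts cancel bilaterally. If so, compare the bilateral loss of psychometric slope between training stages.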